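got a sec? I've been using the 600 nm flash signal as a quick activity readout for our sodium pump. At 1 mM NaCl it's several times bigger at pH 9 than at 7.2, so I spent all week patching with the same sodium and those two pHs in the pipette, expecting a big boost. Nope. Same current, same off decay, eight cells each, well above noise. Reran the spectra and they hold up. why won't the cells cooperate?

The cells are probably right. The 600 nm amplitude reflects how much O intermediate accumulates and how red-shifted it is, whereas current measures charge moved per second. Your unchanged off decay suggests turnover hasn't changed. I'd consider three explanations:

1. Most likely, pH changes the O signal without boosting transport, as it can in KR2 at low sodium. O without bound sodium may absorb like the dark state and cancel in difference spectra. Protons could also compete at pH 7.2 and still carry charge, but weak O doesn't demonstrate that. The evidence is mixed, so check your pump: titrate sodium from 0.1 to 100 mM at both pHs, balancing with NMDG, since potassium may be weakly pumped and add O signal. A gap persisting at saturating sodium argues against simple competition. Check ground-state recovery too, since slower O decay also enlarges the signal.
2. The experiments aren't equivalent. In the cuvette, both faces of the protein see pH 9, but you changed only the inside. Try matching bath pH briefly, and if the spectra were in detergent, repeat them in membranes.
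3. The pump isn't seeing your pipette solution. Sodium leaking from the bath can overwhelm 1 mM, and HEPES barely buffers at pH 9. Use an NMDG bath, 50 mM or more TAPS or CHES inside, and five minutes of dialysis.

Do the titration before patching again, then replace any pipette potassium with NMDG and include 100 mM pipette sodium as a positive control. For an activity readout, use stationary current and off decay. Ground-state recovery is quicker to measure but can also shift with pH alone, so check it against currents at each pH.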